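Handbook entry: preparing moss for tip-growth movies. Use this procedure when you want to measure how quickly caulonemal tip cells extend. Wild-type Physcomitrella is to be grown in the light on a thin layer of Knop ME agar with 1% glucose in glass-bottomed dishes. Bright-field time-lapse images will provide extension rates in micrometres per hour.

Rejecting this medium would misapply a production rule. Sugar lowers measurable recombinant protein in at least one actin5 moss line, but wild-type moss has no such product to lose.

1. Inoculate sparsely, so that filaments stay separate.
2. Select filaments with oblique cross walls and few chloroplasts, since these mark caulonema.
3. Image at fixed intervals under steady light and temperature, because both affect growth.
4. Divide extension by elapsed time, averaging by dish because neighbouring tips share conditions.

Keep the glucose, which is reported to encourage caulonema, and image as usual.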